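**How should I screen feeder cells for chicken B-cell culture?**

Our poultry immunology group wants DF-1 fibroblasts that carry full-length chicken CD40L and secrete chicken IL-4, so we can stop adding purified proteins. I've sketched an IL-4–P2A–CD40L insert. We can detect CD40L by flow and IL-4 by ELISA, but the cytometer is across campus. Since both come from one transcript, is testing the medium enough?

Secretion and surface display are separate outcomes, even for proteins translated from the same message. With a secreted protein ahead of a type II protein like CD40L, the medium can look right while the cells are almost bare.

I'd start from CD40L–P2A–IL-4. Use a Kozak sequence, then CD40L with its anchor intact and no extra leader or stop codon. After P2A, IL-4 keeps its leader and stop. Tolerate the short extracellular P2A tail, because avoiding it could cost you the display itself.

This advice comes from mouse 4-1BBL and IL-12 joined by T2A, so treat it as a hypothesis for chicken proteins and P2A. Make your sketched version as well, and run both against cotransfected single-gene plasmids at the same overall DNA dose. On day two, take intact cells to that cytometer and assay their medium. Keep only designs positive for both. Finally, try them on B cells, and look for uncleaved fusion protein by western blot if the response disappoints.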